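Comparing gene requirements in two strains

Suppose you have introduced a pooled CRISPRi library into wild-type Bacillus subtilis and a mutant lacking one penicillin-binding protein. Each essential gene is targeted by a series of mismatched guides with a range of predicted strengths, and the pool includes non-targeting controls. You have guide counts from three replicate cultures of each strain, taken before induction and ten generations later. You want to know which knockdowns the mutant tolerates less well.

Score each gene twice, once by the area between its two fitness curves and once by their difference at zero predicted strength. Report every gene that either score detects.

Area suits genes whose fitness declines gradually. However, if a gene is already very sensitive in the wild type, most guides drive both strains to the fitness floor. Only the weakest guides can reveal further sensitivity, and averaging dilutes their signal. A gap spanning a tenth of the range shrinks tenfold.

1. Calculate each guide's log2 fold change relative to non-targeting controls over equal generations. Scale predicted strength s from 0 to 1.
2. Fit f(s) = B/(1 + exp(−H(s − M))) for each gene and strain, where B is the plateau, H the steepness and M the midpoint. Allow negative M and leave f(0) free, because guides predicted to be inactive can still repress. Retain flat, heavily depleted curves.
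3. Average f_mutant(s) − f_wildtype(s) across strengths to obtain the area score.
4. Calculate f_mutant(0) − f_wildtype(0) for every gene. Where guides near zero are lacking, use the lowest strength covered in both strains. For either score, negative values mean a greater cost to the mutant.
5. Obtain 95% intervals by a paired bootstrap that includes replicate variation. A gene is a candidate if either interval excludes zero. Control false discoveries across both sets of tests.
6. Report the union with direction and detecting score. Never apply an area cutoff to weak-end hits.

Plot each measure strain against strain, and judge hits against any global shift, remembering that detrending can remove shared biology. Require several agreeing weak guides with counts above the detection limit. In individual retests alongside a non-targeting control, a weak guide should separate the strains and a strong guide should impair both.

If every guide saturates in both strains, sample earlier or mark the gene unresolved. If weak guides are harmless in both, expect little gain. Evidence on the typical gain is thin, so check how many of your additional hits survive retesting.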